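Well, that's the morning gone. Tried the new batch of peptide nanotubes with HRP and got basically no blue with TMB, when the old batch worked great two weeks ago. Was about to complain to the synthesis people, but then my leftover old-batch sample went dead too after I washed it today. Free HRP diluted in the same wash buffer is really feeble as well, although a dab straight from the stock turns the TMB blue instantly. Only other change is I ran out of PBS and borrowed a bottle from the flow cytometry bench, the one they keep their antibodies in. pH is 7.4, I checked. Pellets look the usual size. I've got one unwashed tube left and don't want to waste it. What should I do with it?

Keep that tube in the fridge and away from the borrowed PBS, which very likely contains sodium azide. Flow cytometry buffers commonly carry 0.05 to 0.1% as a preservative, and azide inhibits HRP. That would explain why both batches and the free enzyme failed while the stock still works, so there's no reason to blame the synthesis.

Check the label or ask the owner, then confirm it without spending any nanotubes. Dilute stock HRP equally into the borrowed buffer and into fresh, azide-free PBS, leave both for ten minutes, and add the same small volume of each to TMB. Matching the dilutions matters because a dab of stock contains enough enzyme to mask a problem. If only the fresh PBS gives a strong blue, you have your answer. If both are feeble, try a less dilute sample and fresh TMB before going further.

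Once the fresh buffer passes, gently resuspend your last tube and take a tenth to a quarter of it. Wash that portion as usual in the good PBS, then assay the pellet alongside the final wash. A blue pellet with a nearly colorless wash shows that the activity is bound, and you can process the rest. If there's no clean PBS nearby, preservative-free Tris-buffered or HEPES-buffered saline at pH 7.4 should do, after the same check.

Hang on to this morning's pellets too. Azide inhibition is largely reversible, although azide and peroxide together can inactivate HRP permanently, so material that never met the TMB reagent has the best chance. Wash it three or four times in clean buffer, leave it for half an hour, and assay again. If it stays weak, load fresh HRP onto more of the new batch, which I'd do anyway for quantitative work.

While you're asking about the bottle, find out whether it contains BSA or serum, since either could coat the tubes and throw off protein loading measurements on the rescued samples.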